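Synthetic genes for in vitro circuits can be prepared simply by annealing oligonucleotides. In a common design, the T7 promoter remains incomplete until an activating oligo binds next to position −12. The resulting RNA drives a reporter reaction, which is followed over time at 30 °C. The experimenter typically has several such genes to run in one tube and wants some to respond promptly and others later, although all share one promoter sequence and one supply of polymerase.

Set each gene's speed by choosing the strand that its activator completes. A template-strand nick at −12 allows nearly intact performance, whereas a non-template nick makes responses take about twice as long. Protecting the strand that the enzyme reads thus produces the slower gene.

For a prompt gene, use an uninterrupted non-template strand running from an upstream docking arm to the end of the transcribed region. Anneal a template strand whose 3′ end lies at −12. Add at least one equivalent of an activator that pairs with the arm and supplies the missing promoter bases.

For a delayed gene, leave the template uninterrupted and divide the non-template strand. This acts on one gene, whereas lowering polymerase slows the entire circuit.

Validate both arrangements against intact and activator-free controls, holding transcript and enzyme batch constant. Record onset and half-response times with up to about 100 nM DNA and 1–4 U/µL polymerase. Saturated endpoints conceal the difference. The twofold guide comes from limited, indirect evidence and needs remeasuring for other nick positions, temperatures, promoters or polymerases.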